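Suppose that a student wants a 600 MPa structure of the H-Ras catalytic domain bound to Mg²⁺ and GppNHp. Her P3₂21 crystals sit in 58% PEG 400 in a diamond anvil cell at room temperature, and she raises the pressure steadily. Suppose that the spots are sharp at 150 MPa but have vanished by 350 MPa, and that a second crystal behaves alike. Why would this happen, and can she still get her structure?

She should keep a fresh crystal at about 200 MPa overnight before going any higher.

**1. Why did the spots vanish?**

Uninterrupted compression through the transition near 300 MPa destroys diffraction in this crystal form. The mechanism is unknown. A mixture of conformers might disorder the lattice, in which case waiting could allow a slow, cooperative switch. It is also possible that hours in strong PEG simply make the crystal sturdier.

**2. Don't two failures prove that 600 MPa is out of reach?**

They do not, because both crystals took the same route. Pressure history matters here, and crystals rested overnight well below the transition can give good diffraction at 500 MPa and above. That finding is qualitative, so the resting pressure and time are workable values that have not been optimized.

**3. What should her next run look like?**

She should load in the same medium, leave the cell near 200 MPa for the night, and climb to 600 MPa the next day. If the pattern is usable, she should collect and allow that extra night in every later run.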